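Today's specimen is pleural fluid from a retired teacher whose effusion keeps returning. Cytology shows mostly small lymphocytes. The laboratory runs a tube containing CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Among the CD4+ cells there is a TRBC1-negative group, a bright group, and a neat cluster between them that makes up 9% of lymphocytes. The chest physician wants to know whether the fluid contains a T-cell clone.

Many of you will want to call that neat cluster a clone. However, staining for TRBC1 alone commonly produces dim subsets, even among benign T-cells. If you draw a gate around dim cells, they will of course look uniform, because you selected them that way.

So today's report says that a TRBC1-dim subset comprises 9% of lymphocytes, may be a staining artefact, and is indeterminate for clonality. Even "clone of uncertain significance" claims too much.

To settle it, stain TRBC1 and TRBC2 in one tube. Exclude γδ cells, define the suspect population using the other markers, and collect at least 200 events in that gate. Plot the isoforms against each other, and check that background T-cells split cleanly in two. Then divide TRBC2-positive by TRBC1-positive events. A ratio below 0.18 or above 5.7 indicates restriction, although you should verify those limits on your own reactive fluids. If surface CD3 or TRBC is weak, repeat with cytoplasmic staining.

What if no fresh fluid remains? A clone has not been excluded, so request TCR gene rearrangement testing on the cell block if clinical suspicion warrants it.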